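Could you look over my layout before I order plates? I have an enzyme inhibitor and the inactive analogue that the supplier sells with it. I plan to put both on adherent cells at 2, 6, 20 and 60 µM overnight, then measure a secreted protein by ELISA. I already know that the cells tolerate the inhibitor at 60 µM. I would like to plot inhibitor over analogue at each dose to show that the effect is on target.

Your viability check needs to cover the analogue too. "Inactive" describes its effect on the enzyme, and such controls can be more toxic than their parents. Your plotted ratio is roughly r/v, where r is the fraction of signal left by the inhibitor and v is the fraction of cells left by the analogue. If both were one half, real inhibition would vanish from the graph.

1. Run overnight MTT and nuclear counts on both dilution series, using your ELISA medium and seeding density.
2. Assign separate maximum doses by a rule chosen beforehand, such as retaining 90% of vehicle viability.
3. Plot ratios only where both compounds qualify. Should the analogue fail at 20 µM, use 2 and 6 µM. Should it pass everywhere, keep your layout.
4. Show the remaining inhibitor doses against vehicle, with parallel viability, and label their specificity as untested.
5. In the final run, verify that analogue wells match vehicle in counts and secretion. If both decline, go lower, because normalizing per cell cannot undo stress.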